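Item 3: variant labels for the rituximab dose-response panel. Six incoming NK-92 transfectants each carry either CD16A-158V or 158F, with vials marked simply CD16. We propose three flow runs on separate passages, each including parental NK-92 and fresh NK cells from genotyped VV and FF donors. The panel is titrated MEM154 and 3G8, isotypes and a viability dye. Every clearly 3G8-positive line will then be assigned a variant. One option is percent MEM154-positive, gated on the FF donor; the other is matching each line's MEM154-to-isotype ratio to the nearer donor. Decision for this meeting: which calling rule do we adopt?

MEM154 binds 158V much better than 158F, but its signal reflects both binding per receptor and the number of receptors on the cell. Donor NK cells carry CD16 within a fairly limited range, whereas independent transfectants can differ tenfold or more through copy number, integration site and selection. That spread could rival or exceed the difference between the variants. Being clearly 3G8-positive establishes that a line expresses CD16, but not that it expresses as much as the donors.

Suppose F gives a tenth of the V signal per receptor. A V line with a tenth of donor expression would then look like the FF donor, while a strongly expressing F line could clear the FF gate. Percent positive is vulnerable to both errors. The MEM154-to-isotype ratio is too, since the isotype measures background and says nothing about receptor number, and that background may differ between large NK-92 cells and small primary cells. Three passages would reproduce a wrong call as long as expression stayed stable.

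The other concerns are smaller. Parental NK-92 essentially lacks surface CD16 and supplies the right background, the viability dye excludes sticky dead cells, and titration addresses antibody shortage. What the panel lacks is a cell known to carry V at the expression level of these transfectants. Without one, how would we distinguish an F line from a V line on which MEM154 barely registers? Dividing by 3G8 cannot recover a signal lost in background, and the donors cannot tell us where that loss begins. Logic identifies this gap but cannot say whether the six lines fall into it.

A small amount of experimental data suggests it can happen. V-bearing NK-92 cells can stain weakly with MEM154 despite obvious 3G8 positivity and correct donor typing. They can carry far less receptor than fresh NK cells, which may be the reason, although that link has not been directly tested.

Adopt neither rule. Sequence codon 158 in transgene cDNA from all six lines, with a vector-specific primer to exclude the endogenous gene, and take the labels from those reads. Keep 3G8 as an approximate measure of expression for the rituximab comparison. A single MEM154 stain of the sequenced lines would then show whether any V line looks like the FF donor.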